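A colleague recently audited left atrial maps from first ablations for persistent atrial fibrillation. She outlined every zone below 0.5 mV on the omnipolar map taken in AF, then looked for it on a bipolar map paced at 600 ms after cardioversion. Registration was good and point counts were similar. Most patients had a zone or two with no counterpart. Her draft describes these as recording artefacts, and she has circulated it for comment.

Relabel the unmatched zones as indeterminate, and map future patients at both 600 and 250 ms. Cardioversion followed by slow pacing removes the rapid rate as well as the disorganised rhythm. Some myocardium gives normal signals when it has time to recover, yet loses voltage near AF rates. The audit cannot distinguish that behaviour from artefact, and the large majority of the missing zones could return with fast pacing.

Collect both references before ablation with identical catheter, settings and pacing site. Start with the slow one, since rapid pacing may restart AF. Keep only beats with 1:1 capture, and pause for hypotension. Analyse separately anyone who cannot sustain 250 ms.

An AF zone is fixed if it remains below 0.5 mV at 600 ms, functional if it does so only at 250 ms, and unconfirmed if neither map shows it. Report all three counts, plus (fixed + functional) / all zones assessed at both rates. The supporting evidence is still narrow, so her own counts will be a useful check. A returning zone does not establish fibrosis or a need for ablation.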